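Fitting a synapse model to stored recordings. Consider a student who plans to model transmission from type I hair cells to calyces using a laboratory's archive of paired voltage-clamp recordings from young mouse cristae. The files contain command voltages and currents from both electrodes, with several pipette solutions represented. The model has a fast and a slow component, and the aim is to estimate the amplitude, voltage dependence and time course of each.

A fit to every clean calyx response could assign synaptic parameters to a failed recording. In at least some mouse crista pairs, a hair cell pipette without a seal goes on evoking inward calyx currents when it is depolarized. These are graded and time-locked, and they contain both fast and slow parts. A good fit therefore cannot establish that the pair was intact. The evidence must come from the presynaptic channel.

1. Put the calyx traces aside. Locate the hair cell tests taken before and after each protocol with leak subtraction and whole-cell cancellation off. These corrections hide the very features to be inspected.
2. From ±10 mV steps around −100 mV, calculate resistance as the voltage change divided by the steady current change. Require more than 100 MΩ, equivalent to less than 100 pA per step, together with membrane capacity transients.
3. Plot the raw current–voltage relation over a wide series, such as −130 to 0 mV in 10 mV increments. Require the nonlinearity produced by voltage-gated channels. For cells filled with 4-AP, with or without TEA, most of this current is blocked, and step 2 decides the matter.
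4. Remove protocols that fail at either end. Total seal loss appears as roughly 10 MΩ, no transients and a straight line through the origin, but less dramatic failures must go too. Set aside files whose electrode condition cannot be established.

This is a workable screen, though it has not been shown to outperform others. The false response is known from K+-based pipettes near room temperature. Its cause is unsettled, and one candidate, a voltage shift outside the calyx, would operate with any cation.

The student should therefore screen the files for every solution, including the K+-free ones, and fit the model only to the sweeps that remain.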